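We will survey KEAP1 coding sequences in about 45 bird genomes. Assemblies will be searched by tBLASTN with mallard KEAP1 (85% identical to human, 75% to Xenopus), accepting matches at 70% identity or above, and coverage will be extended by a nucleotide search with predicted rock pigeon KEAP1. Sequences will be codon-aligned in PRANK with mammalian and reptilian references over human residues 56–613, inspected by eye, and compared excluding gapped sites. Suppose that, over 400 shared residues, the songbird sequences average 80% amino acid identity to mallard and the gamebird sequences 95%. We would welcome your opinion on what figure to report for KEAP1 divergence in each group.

Report about 20% amino acid divergence from mallard for songbirds and 5% for gamebirds, described as mean uncorrected differences over 400 shared, ungapped residues. That is about 80 and 20 differing positions, respectively. Give the number of species and the range alongside each mean.

KEAP1 belongs to the large BTB-Kelch family, so it is reasonable to ask whether the songbird figure comes from retrieving a related gene. For that to happen, another family member would have to pass the 70% cutoff and average 80% identity to mallard KEAP1 across hundreds of residues. Those relatives share only roughly 30–40% identity with KEAP1 over such lengths, whereas even the Xenopus orthologue reaches 75%. A short conserved motif might pass the search, but it could not supply a 400-residue alignment at this identity, and the wrong gene would be conspicuous beside your mammalian and reptilian references. The figures can be taken as KEAP1 divergence.

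The fourfold contrast describes distance from mallard and should not be presented as a ratio of evolutionary rates, because gamebirds are closer relatives of ducks than songbirds are. Even so, the songbird value is striking, since it exceeds the roughly 15% separating mallard from human despite a much more recent common ancestor. Provided that the human figure is similar over the same 400 sites, this points to accelerated KEAP1 change in the lineage leading to songbirds.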